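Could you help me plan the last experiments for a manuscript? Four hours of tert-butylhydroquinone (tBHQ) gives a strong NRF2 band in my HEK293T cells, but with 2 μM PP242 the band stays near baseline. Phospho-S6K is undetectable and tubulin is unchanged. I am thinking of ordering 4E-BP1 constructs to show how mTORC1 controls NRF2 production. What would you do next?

A quick write-up would risk naming the wrong kinase. In your cell line, NRF2 can accumulate despite Torin1, rapamycin or starvation even though PP242 stops it, so an off-target effect is my working hypothesis. An unstable protein needs continuing synthesis, but that synthesis need not depend on mTORC1, and your S6K blot only shows that the drug inhibited the complex.

The case is not settled. It rests on a little Western blot evidence, no alternative target is known, and other groups' findings vary. Check it with tBHQ before buying constructs.

First, plate five conditions in parallel: DMSO, PP242, Torin1, rapamycin at 20–100 nM, and medium lacking serum and amino acids. Give each four hours of tBHQ or solvent. Keep oxygen the same throughout, because low oxygen can itself blunt induction.

Second, spend most of your effort on Torin1, a structurally different active-site inhibitor. Begin at 250 nM, then titrate it and PP242 until phospho-S6K and phospho-4E-BP1 fall comparably. Include phospho-AKT Ser473 if you will discuss mTORC2. Rapamycin cannot substitute, as short treatment misses mTORC2 and much of 4E-BP1 phosphorylation.

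Third, calculate induction in each replicate as NRF2/tubulin with tBHQ minus NRF2/tubulin without it. Test whether that quantity differs between each treatment and DMSO.

Fourth, decide on the claim. Should Torin1 reproduce the block, mTOR is plausible and genetic confirmation comes next. Should PP242 stand alone at matched suppression, describe its effect as probably off-target. Until then, say that PP242 prevented induction and that mTOR may not be responsible.

Finally, stop degradation for three to four hours using 2 μM MLN4924 or 10 μM MG-132, with and without PP242. If NRF2 accumulates normally, impaired synthesis is unlikely. If it accumulates less, synthesis may be affected, but neither that nor a fall in overall translation tells you which target is involved.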